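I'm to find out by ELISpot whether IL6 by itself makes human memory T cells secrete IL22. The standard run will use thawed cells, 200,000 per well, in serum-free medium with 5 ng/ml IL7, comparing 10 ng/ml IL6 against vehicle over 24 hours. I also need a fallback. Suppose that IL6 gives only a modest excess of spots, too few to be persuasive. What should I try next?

My instinct is to plate more cells or wait longer. Yet either would enlarge a signal whose source I haven't established, because a maintenance factor sits under every condition. Such a factor can push weakly stimulated cells over a threshold while leaving unstimulated ones below it. Empty control wells would tell me nothing about that help.

Here the factor is IL7, so even a disappointing count might flatter IL6. I could optimise my way to a convincing picture of something IL6 can't do alone.

IL7 is capable of synergizing with IL6 for IL22 while inducing little itself, though I'm extrapolating from a single mouse line. My next run should check it in these cells. I'll wash them well, then cross IL6 at 0, 1, 10 and 50 ng/ml with IL7 at 0 and 5 ng/ml. The top dose gives IL6 a fair chance alone, and the lower ones should expose cooperation that saturation could hide. Both arms get a positive control, with matched culture wells for viable counts, since fewer survivors would also mean fewer spots.

I'll compare the excess over each arm's own baseline, per viable cell and across donors. If nothing shows at 24 hours, I'll try 48 with both arms, as long as the cells without IL7 remain healthy.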